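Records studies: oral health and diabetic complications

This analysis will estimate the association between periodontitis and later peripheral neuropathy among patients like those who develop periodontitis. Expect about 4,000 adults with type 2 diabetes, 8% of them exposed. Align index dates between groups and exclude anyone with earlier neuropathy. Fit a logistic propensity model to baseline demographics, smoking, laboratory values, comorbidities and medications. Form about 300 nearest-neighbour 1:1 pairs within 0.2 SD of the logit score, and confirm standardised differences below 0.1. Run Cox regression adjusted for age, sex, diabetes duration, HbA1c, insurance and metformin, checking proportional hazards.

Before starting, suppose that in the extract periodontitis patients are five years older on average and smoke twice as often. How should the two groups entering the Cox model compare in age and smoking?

The two groups should be closely similar in both age and smoking. The matched controls will be older and smoke more than the unexposed patients as a whole, because they were chosen to resemble those with periodontitis.

Both variables enter the propensity model, so matching tends to balance them across groups, although individual pairs may differ. Standardised differences below 0.1 mean a gap of less than roughly one year in mean age, assuming an SD near ten years, and no more than roughly four percentage points in smoking.

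Could discarding over 90% of the controls leave a misleading subset? That would require selection related to later neuropathy beyond the matched characteristics, but the algorithm sees only baseline data. With about 3,680 candidates for 320 exposed patients, close matches should be plentiful, and about 300 of the exposed are retained. Dropping the other controls costs some precision while providing the intended comparison for patients like those who develop periodontitis. The original five-year age gap and twofold smoking difference should largely disappear.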